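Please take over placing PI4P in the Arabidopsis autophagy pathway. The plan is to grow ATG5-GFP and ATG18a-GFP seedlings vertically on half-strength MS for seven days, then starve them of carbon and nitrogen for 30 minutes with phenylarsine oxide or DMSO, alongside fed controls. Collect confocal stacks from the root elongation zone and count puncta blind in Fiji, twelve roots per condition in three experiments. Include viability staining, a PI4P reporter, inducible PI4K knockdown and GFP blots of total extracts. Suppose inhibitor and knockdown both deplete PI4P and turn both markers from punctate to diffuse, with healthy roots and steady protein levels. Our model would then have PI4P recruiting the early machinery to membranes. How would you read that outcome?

My first concern is phenylarsine oxide, which reacts with neighbouring thiols in many proteins besides PI4K. However, a matching result from inducible knockdown, with PI4P depletion confirmed in both, makes an off-target explanation unlikely. Healthy roots argue against general collapse, and steady protein levels argue against marker loss. Thirty minutes is short, but the fed controls will show whether starvation worked.

What does diffuse fluorescence actually tell me here? In a spread animal cell, there is often enough cytoplasm to distinguish a soluble haze from a membrane pattern. In an elongating root cell, the expanding vacuole presses the cytosol and endoplasmic reticulum into a thin layer against the plasma membrane, in places near the confocal resolution limit. Protein dispersed over those membranes could look much like protein released from them. Total extracts cannot separate these possibilities, because they contain both pools.

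That matters because a punctum reports local concentration. ATG5 and ATG18a might still reach membranes without PI4P, yet fail to cluster or build a visible phagophore. ATG18a also binds PI3P, giving it a plausible way to stay attached. Agreement between the markers does not help, since losing the structure they share would disperse both.

I would read the outcome, fairly confidently, as showing that PI4P is needed to form or maintain early autophagic structures, but the recruitment claim risks placing it at the wrong step. My one addition would be to separate soluble and microsomal fractions from starved roots, with and without depletion, and blot for both intact fusions alongside cytosolic and membrane markers. A shift into the soluble fraction would support recruitment, though not direct binding. Unchanged membrane association would favour a later role in clustering or assembly.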